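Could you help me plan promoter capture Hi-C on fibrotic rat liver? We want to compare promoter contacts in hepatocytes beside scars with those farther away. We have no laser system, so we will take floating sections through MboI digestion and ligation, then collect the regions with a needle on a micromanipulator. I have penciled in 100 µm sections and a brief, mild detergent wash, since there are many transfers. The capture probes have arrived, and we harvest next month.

Cut at 8–10 µm, about a tenth of what you planned. MboI digests thicker fixed sections poorly even with both faces exposed, and capture cannot recover junctions that never formed. Fixation will provide the strength for your transfers.

1. Fix small blocks in 1% paraformaldehyde for 4 h at 17°C and quench with glycine. Less than 3 h leaves liver too soft, while days in 4% prevents even micrococcal nuclease digestion. Confirm that this nuclease gives clear nucleosomal bands. That checks fixation only, since it also digests sections too thick for MboI.
2. Section on a vibratome in ice-cold PBS, initially at 0.5 mm/s and 0.75 mm amplitude.
3. Lyse for 20 min on ice in buffer with 0.2% Tween-20.
4. Incubate in 1.2% SDS for 1 h at 65°C, then in 1% Triton X-100 for 15 min at 37°C. Keep the full hour, which helps digestion and which properly fixed sections tolerate.
5. Digest with MboI overnight at 37°C, perform the biotin fill-in for 2 h at 37°C, and ligate for 8 h at 25°C.
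6. Stain and dissect. Many nuclei will be partial, so collect two profiles per cell equivalent, and divide DNA mass by 6 pg to estimate diploid equivalents. Allow roughly 600 profiles for a minimal library and 3,000 for 40 kb maps. Promoter capture will probably need considerably more.
7. Prepare libraries and sequence shallowly before capture. Aim for about two-thirds or more valid pairs after deduplication, with around four-fifths of those within chromosomes.

Pilot this on spare tissue first. The cutoff rests on mouse liver with one enzyme and one fixation, and scarred rat liver may differ. Process several thicknesses with MboI and run the DNA on a gel. Choose a thickness that gives a shorter smear after digestion and a sharp high-molecular-weight band after ligation.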